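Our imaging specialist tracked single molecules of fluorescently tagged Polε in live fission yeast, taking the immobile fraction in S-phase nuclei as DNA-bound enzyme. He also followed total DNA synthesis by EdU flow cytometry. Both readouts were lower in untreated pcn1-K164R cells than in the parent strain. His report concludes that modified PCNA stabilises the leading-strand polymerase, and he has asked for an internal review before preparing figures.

The conclusion should read that K164R impairs replication and is probably hypomorphic. No instrument can separate loss of a modification from harm done by the substitution using these two strains. Bulk synthesis is close to normal without the ubiquitin ligase Rad18, and Polε binding does not detectably fall without Rad18 or the SUMO ligase Pli1. Findings vary among groups, so he should verify this on his own microscope.

1. Above all, repeat both measurements in wild type, K164R, rad18Δ, rad18Δ K164R and pli1Δ. Time the start of S phase separately from its progression.
2. Accept a phenotype as ubiquitylation-dependent only if rad18Δ and K164R both show it and combining them adds nothing. Slightly late entry should qualify. Classify defects confined to K164R strains as allele effects, and continue with rad18Δ.
3. Look for the local delay that whole-cell EdU can hide. Take a synchronous BrdU series and define G as each dot-blot signal divided by the signal once replication is complete.
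4. Sequence the BrdU immunoprecipitates. In bins of about 300 bp, divide depth-normalised counts by unreplicated input, multiply by G and divide by the bin's fully replicated value.
5. Fit a cumulative normal curve against G for every bin and compare strains at G = 0.25, 0.5 and 0.75. Late regions between origins should trail in rad18Δ while early origins keep pace. Check origin usage in hydroxyurea.
6. Test for reduced chromatin-bound PCNA in late S phase, and for extra single-stranded gaps by S1 nuclease digestion. Confirm ubiquitylation status in denaturing extracts, since native ones lose the modification.

He may propose that ubiquitylation retains PCNA for Polδ to finish Okazaki fragments, but only as a model, because reduced Polδ binding in rad18Δ has been visible by imaging only under hydroxyurea. Why K164R weakens PCNA is unknown, and single deletions cannot exclude redundant or other modifications.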